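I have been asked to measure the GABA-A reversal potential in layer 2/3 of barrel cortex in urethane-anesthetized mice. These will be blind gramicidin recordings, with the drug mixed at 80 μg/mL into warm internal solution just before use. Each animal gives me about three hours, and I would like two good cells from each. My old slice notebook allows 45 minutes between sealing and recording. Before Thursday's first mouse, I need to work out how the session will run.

The 45 minutes is what I most need to change. With warm, fresh gramicidin at this concentration, usable cortical patches in vivo open within about 10 minutes, with series resistance (Rs) falling from around a gigaohm to roughly 50 MΩ. Those still above 100 MΩ by then reportedly never become usable. My slice habit would waste 35 minutes per failure, so three failures would throw away over half the session.

1. Immediately before recording, I will warm the internal (141 mM KCl, 9 mM NaCl, 10 mM HEPES) to 37 °C and add gramicidin from a 4 mg/mL DMSO stock to 80 μg/mL. I will vortex for 40 seconds, sonicate for 20, and back-fill.
2. At gigaseal, I will start a timer and log responses to −10 mV steps every 30–60 seconds.
3. Rs in MΩ is 10 divided by the transient's peak in nA. I will average the estimates from the measured peak and an exponential fit extrapolated to step onset.
4. Once Rs levels off below 100 MΩ, I will record. If it is still above that at 10 minutes, I will change pipettes, even if it is creeping down.
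5. I will leave online compensation off, since large current fluctuations can promote rupture, and correct offline with Vm = Vcommand − 0.9 × I × Rs.
6. Because a fast fall in Rs is normal, I will judge integrity by the reversal potential. I expect roughly −80 mV, and a sudden, lasting shift toward 0 mV means rupture. Breaking in at the end should produce that shift.

The cutoff rests on limited experience, so I will plot Rs against time for all my early attempts. If most fail, I will remake the solution first. If successes crowd the deadline, I will follow a few slow patches and extend it only if they become usable.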